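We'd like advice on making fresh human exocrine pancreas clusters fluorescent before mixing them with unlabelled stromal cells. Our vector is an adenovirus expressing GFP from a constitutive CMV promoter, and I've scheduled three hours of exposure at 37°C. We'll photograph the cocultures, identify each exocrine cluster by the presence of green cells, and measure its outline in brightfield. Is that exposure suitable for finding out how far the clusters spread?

Yes, keep your three hours at 37°C. Warm exposure does cost labelled cells in a related job, where fresh human clusters spend a night with Amylase-Cre and floxed-stop GFP adenoviruses and are then plated for acinar tracing. There, 4°C does better. You are using a constitutive adenovirus to recognise whole clusters, and three warm hours already mark nearly all of them. A night in the refrigerator would leave you almost nothing to gain.

Here is how I would run it.

1. Estimate the cell number in the fresh preparation, and reserve some clusters without virus so that you can see their background fluorescence.

2. Add the adenovirus at your lab's working dose for that stock. To get the volume, multiply the cell number by the intended multiplicity of infection and divide by the infectious titre.

3. Incubate the clusters for three hours at 37°C.

4. Wash thoroughly before they meet the stromal cells. Carried-over virus could turn those cells green too and confuse your identification.

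5. Set up the cocultures at 37°C. Alongside them, plate one well of exposed clusters alone and one of the clusters that received no virus.

6. Once GFP has developed, image all the wells with the same settings. Set your threshold using the unexposed clusters, and use the exposed clusters cultured alone to confirm that nearly all contain green cells.

7. Find the marked clusters in the cocultures and trace their brightfield outlines at your chosen times.

A marked cluster can still contain dark cells, so the green area need not equal the cluster's area, and an individual dark cell is not necessarily stromal. Your design allows for this by using fluorescence for identity and brightfield for size. Go ahead with the warm exposure as scheduled.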